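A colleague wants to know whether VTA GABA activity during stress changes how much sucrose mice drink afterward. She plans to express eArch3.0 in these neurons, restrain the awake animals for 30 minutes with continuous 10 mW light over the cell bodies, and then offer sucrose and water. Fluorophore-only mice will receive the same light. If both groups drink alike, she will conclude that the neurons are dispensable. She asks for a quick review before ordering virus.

I would change the order to eNpHR3.0. Under these conditions, eArch3.0's effect on accumbens oscillations wanes over one minute, while eNpHR3.0's lasts the half hour and changes later behavior. Could her groups drink alike even if the neurons matter? My guess is that they could, with much of the stress escaping inhibition. Labs get differing results, so she should record light-responsive units in a few restrained mice, comparing early, late and post-light firing with light-off firing. She should start the sucrose cohort with eNpHR3.0 once she sees suppression hold throughout.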